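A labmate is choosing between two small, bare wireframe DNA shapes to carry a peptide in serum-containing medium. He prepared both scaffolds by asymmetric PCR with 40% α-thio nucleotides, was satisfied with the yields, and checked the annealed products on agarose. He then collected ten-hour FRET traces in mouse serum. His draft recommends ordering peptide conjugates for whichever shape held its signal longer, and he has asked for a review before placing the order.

The order should wait, because this comparison may reflect which shape tolerates an over-modified scaffold. Good PCR yield does not establish good folding. Assembly is already compromised around 35% substitution and becomes poor by 50%, and badly folded particles are easy prey for nucleases. Raising the staple excess is no dependable remedy.

The best protection is expected at only 15–20%, where about twice as many particles last ten hours as with ordinary scaffold. That range comes from a single geometry, so he should prepare each shape at 0, 10, 15, 20 and 35%. Keep each base at 200 µM in total, which at 20% means 160 µM normal plus 40 µM thio nucleotide.

He should inspect the folds by atomic force microscopy and discard levels with more unfolded scaffold than the 0% control. In one serum lot, he can then obtain E = 1 − I_DA/I_D from donor emission with and without acceptor, add DNase last, and calculate survival as (E − E_digested)/(E_initial − E_digested).

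He should compare the shapes at their own best levels, then recheck the winner with peptide attached, since modified staples may change its behavior.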